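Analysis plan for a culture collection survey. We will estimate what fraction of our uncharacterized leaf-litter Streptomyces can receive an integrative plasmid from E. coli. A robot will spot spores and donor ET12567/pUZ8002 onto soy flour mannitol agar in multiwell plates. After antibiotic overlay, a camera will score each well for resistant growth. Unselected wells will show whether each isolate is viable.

The customary analysis calls every viable isolate with an empty selective well nonconjugable, which confuses failure under one condition with inability. Streptomyces sp. MC1 is viable on soy flour mannitol and yields no pSC001 recipients there, yet yields them on casein starch agar, typically 10 to 30 times more from S17-1 than from ET12567/pUZ8002. How common such behavior is in our collection is an open question, and each missed isolate would bias our estimate downward.

We will therefore assign every isolate four conditions, crossing those agars and donors with matched inputs from one spore batch. Each condition will have a plasmid-free donor control, and resistant growth there will require adjusting selection and repeating it. Day-ten images will also be read by eye so that shiny, nonsporulating colonies are not discarded as contamination.

An isolate will count as positive when a restreaked colony from any condition passes PCR at both insertion junctions. The rest will be listed as having no transfer detected under these conditions. We will report positives divided by isolates tested as the primary estimate, with the fraction for each condition alongside.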